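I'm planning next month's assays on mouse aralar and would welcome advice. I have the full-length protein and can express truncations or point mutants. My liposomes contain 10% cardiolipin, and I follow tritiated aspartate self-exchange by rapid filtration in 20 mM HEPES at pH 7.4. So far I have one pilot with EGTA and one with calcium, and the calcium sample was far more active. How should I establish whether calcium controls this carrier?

Repeat the comparison with magnesium on both sides. In salt-free buffer, EGTA deprives cardiolipin of counter-charges and can abolish uptake, so calcium may simply be rescuing your membranes.

Treat buffers with Chelex at 3 g/L before adding magnesium. Strip the protein for 30 minutes in 50 mM each of EGTA and EDTA, then desalt into 5 mM EGTA without EDTA. Reconstitute with 5 mM EGTA and about 3 mM ultrapure MgCl₂.

Assay in 5 mM EGTA with about 1.5 mM free Mg²⁺, keeping magnesium in columns and washes. Calculate total magnesium as free + total EGTA × free/(Kd + free), using the apparent Kd for your conditions. For 1 mM free calcium, use about 6 mM CaCl₂ and 1.5 mM MgCl₂, since saturated EGTA binds little magnesium. Readjust the pH.

Test the transport domain alone and a folded mutant with alanines at the calcium-coordinating positions. Compare initial rates per mole of incorporated protein, and claim regulation only if the wild type responds while both controls do not.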